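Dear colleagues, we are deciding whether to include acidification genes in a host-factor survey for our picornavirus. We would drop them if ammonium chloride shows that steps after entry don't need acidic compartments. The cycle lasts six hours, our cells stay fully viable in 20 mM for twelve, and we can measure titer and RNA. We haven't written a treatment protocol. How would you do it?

Thanks for asking. Cell death is the usual objection, but your viability margin answers it. What needs thought is that you are asking about several successive stages, which invites one long treatment to cover them all. Later stages then meet an old challenge, which may be a weak one. When people watch a mood-inducing clip before each block of choices, their mood keeps responding while the effect on choices dwindles, and nobody knows why.

Your later blocks are the hours of rapid viral growth. In one picornavirus, drug present from adsorption leaves final yield normal, and if yours behaves likewise you could discard those genes wrongly. The same dose first added during exponential growth sharply reduces titer and RNA, though the explanation is unsettled.

Please send a synchronized growth curve. We will start 20 mM in separate cultures after adsorption, before the rise, midway, at its end and on the plateau, with matched medium changes and one harvest. Keep the genes unless all these additions do nothing while vesicle measurements confirm neutralization.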